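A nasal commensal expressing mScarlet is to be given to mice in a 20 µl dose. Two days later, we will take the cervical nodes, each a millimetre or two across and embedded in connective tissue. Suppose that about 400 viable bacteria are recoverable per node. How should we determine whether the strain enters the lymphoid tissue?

Recovery from a specimen is being asked to establish residence within one part of it. Things that are collected together get counted together, which exaggerates incorporation. Thus a pellet of vesicles from infected cells also holds virus particles, whose RNA seems to have been packaged in the vesicles.

Here the fellow travellers are bacteria in the capsule and attached lymphatics. Treating all 400 as entrants could credit the strain with an ability that it lacks.

Hundreds of colonies, even a thousand, can come from a node whose bacteria are almost all peripheral. Use culture for viability and whole stained sections for location, in separate mice. Keep the surrounding tissue, cut at 10 µm, and stain B220, CD3 and nuclei. Imaging a twentieth of the tissue should reveal only about 20 bacteria, so section more if you need a precise fraction. Score each as surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone, and count only the last two as entry.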